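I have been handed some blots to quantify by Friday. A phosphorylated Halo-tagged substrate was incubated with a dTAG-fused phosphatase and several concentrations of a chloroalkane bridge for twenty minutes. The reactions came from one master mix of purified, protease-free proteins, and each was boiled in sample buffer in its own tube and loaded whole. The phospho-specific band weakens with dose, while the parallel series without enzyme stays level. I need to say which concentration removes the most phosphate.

A rushed answer could count lost protein as lost phosphate if these were cells, where chloroalkane bridges can deplete Halo fusions. My tubes, however, started with equal substrate, contained nothing to degrade it, and were loaded whole. I can therefore read the weaker band as dephosphorylation.

I will use an exposure in the linear range, subtract background, and calculate 1 − (treated signal/vehicle signal) for each concentration. Then I will plot those values and report the dose giving the greatest removal. Nothing here calls for different tags.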